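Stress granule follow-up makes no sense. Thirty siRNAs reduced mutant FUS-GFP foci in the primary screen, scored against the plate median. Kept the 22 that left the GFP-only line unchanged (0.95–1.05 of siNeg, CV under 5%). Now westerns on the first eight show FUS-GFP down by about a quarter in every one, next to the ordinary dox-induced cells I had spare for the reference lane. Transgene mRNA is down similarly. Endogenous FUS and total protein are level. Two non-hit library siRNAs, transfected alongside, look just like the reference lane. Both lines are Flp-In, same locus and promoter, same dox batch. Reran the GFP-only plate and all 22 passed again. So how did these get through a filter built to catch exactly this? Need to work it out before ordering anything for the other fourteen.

My best bet is that siNeg itself lowers transgene expression by about a quarter. The filter is the only step that used it as the reference: the screen used the plate median, and the westerns used untransfected cells. If siNeg sits at 0.75, a window of 0.95 to 1.05 selects siRNAs that also sit near 0.75. That explains the uniform drop and why the rerun agreed, while your two non-hits argue against transfection itself being responsible.

Look first at any mock, untransfected or non-hit wells on the GFP-only plates, which should read about 1.33 relative to siNeg if I'm right. Then run both lines with siNeg, mock, untransfected cells, the two non-hits and a few hits, all seeded and induced together. Measure GFP signal and transgene mRNA.

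- If siNeg is down in both lines, the reference is the fault. Rescore all thirty against several non-hit siRNAs, and validate a replacement negative against mock.

- If siNeg is neutral and the hits lower GFP-only mRNA but not fluorescence, the filter is insensitive, probably through saturation or long-lived GFP. Check the exposure and add dox after knockdown is established, or filter by qPCR.

- If siNeg is neutral and only FUS-GFP mRNA falls, the effect depends on that construct or clone. This is less likely for eight different siRNAs, but compare their seeds against sequence unique to the transgene, and filter on expression in the FUS-GFP line itself.

Hold the order for the other fourteen, since they passed the same window and probably share the drop. Also go back to the eight you rejected. Any that failed for reading high, around 1.3, may have reduced foci with normal expression, which would make them your best candidates. I'd blot those next, with siNeg and a non-hit on the same gel.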